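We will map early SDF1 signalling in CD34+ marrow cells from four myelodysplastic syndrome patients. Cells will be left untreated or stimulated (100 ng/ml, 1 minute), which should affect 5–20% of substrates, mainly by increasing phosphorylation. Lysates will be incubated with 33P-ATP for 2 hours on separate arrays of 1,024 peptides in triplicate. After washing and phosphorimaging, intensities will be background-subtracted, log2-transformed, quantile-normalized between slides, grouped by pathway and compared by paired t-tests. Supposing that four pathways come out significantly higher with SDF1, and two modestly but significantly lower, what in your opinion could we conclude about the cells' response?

The obvious reading is that SDF1 activates four pathways and represses two within a minute. Rapid activation fits signalling through CXCR4, and rapid inhibition is biologically possible.

The difficulty is that quantile normalization gives every slide the same intensity distribution, although you expect stimulation mainly to add signal. Any real rise must then be balanced by apparent falls elsewhere. As a rough estimate, if 5–20% of peptides doubled, mean log2 intensity would rise by 0.05–0.2. Removing that rise would make unchanged peptides look about 3–13% lower on average, with the exact shift depending on their intensity. That is little for one spot, but it would recur in each patient, and grouping peptides into pathways reduces noise while preserving the bias. Paired t-tests could therefore return just the modest, significant decreases you describe.

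To distinguish these from real inhibition, renormalize the original intensities against control spots or a set of peptides that do not respond to SDF1. Artefactual decreases should move towards zero, while real ones should remain below the unaffected peptides.

The four increases hold as evidence of greater kinase activity towards those substrate groups, since the normalization tends to understate them. The two decreases do not establish repression, and those pathways may not have changed at all.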